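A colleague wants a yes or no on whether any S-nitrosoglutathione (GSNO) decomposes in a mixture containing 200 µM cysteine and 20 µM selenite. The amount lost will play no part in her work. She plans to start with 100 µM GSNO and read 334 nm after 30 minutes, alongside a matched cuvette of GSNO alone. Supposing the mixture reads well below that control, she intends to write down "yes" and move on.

Her plan is sound. With cysteine and roughly 10 µM or more selenite, secondary products raise the absorbance again after it falls, so a late reading understates decomposition. Someone who needed the amount would record a time course and use 0.5–3 µM selenite. She is asking only whether any GSNO decomposed, however. Product absorbance can only shrink the gap between her mixture and the control, so it cannot overturn a reading that is already well below it. She should keep the single endpoint and, given that reading, conclude that GSNO decomposed.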